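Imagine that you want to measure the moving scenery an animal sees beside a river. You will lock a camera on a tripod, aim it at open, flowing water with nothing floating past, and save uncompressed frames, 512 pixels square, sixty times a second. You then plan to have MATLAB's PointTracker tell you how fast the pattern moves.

You will be tempted to keep the familiar 31-pixel window and three pyramid levels. We know from practice that, on water like this, they send points leaping to the wrong places. And if you demand that tracking forward and back agree within a quarter of a pixel, most of your tracks disappear. So allow eight pixels, which does the job, though I cannot call it the best value. Above all, use a 129 × 129 window together with just one pyramid level, and accept the longer wait in return for fewer false leaps.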